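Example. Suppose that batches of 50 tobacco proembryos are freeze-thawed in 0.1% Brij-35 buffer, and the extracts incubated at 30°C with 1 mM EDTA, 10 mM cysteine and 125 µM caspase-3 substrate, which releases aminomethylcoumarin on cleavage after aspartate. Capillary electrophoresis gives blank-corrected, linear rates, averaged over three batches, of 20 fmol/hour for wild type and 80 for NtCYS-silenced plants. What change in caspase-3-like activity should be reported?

We have equal numbers of proembryos, linear rates and blanks already subtracted, so we can divide directly: 80 over 20 is four. Per proembryo, the rates are 0.4 and 1.6 fmol/hour.

Now let's ask whether other proteases in a crude extract could mislead us. Cysteine and EDTA favour cysteine proteases, and silencing a cystatin should leave more of them uninhibited, so several enzymes may well attack this peptide. But what do we actually count? Electrophoresis separates free aminomethylcoumarin from intact substrate and peptide-bearing fragments, so a cut elsewhere doesn't register as product. The bond after aspartate has to be broken. An internal cut followed by aminopeptidase trimming could get there indirectly, but to explain the difference it would have to supply three quarters of the signal in the silenced extract. That is unlikely with acidic residues to trim and EDTA suppressing the metal-dependent aminopeptidases, and such a sequential route would tend to show a lag.

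What if a cathepsin or the proteasome cuts directly after the aspartate? Then it belongs in our measurement. Plants have no true caspase-3, and caspase-3-like activity means precisely the ability to cleave this kind of substrate, whichever enzyme does it. We would need inhibitor or genetic evidence to name the enzyme, or to claim that NtCYS inhibits it directly, but we need neither to compare the rates.

So we report a fourfold rise in caspase-3-like activity per proembryo in NtCYS-silenced plants, from 20 to 80 fmol/hour per 50 proembryos, which is a 300% increase over wild type.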